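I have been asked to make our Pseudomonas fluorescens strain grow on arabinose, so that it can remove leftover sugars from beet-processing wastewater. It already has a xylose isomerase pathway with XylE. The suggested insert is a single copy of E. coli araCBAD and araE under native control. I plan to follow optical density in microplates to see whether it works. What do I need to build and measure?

I should question araE before ordering anything. In P. taiwanensis with the same kind of xylose module, that gene produces long lags on arabinose that vary among clones, even at one copy. With only araCBAD, those cells start promptly. My own suspicion is that induction makes more AraE than they tolerate. My species might behave otherwise, and experience already differs from lab to lab, so I need a direct comparison.

I will make natively regulated araCBAD with and without araE and its promoter. At least two clones of each will go on one plate, at the wastewater's arabinose concentration, for up to a week. Lag and growth rate get separate columns. A glucose check would miss this defect, and final density could fool me, since a late culture may consist of mutants that have inactivated araE.

Should the simpler strain prove short of uptake, a range of weak transporter expression levels might help. For now, araCBAD alone is my lead construct, and araE gets in only by beating it.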